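A material can change a culture just by being there, whatever it was meant to deliver. Tiny lipid-protein disks, used to carry a signalling protein to mouse blood progenitors, can increase cell numbers even when empty. Nobody knows why. Comparing loaded disks with buffer therefore awards the cargo some growth that its vehicle supplied.

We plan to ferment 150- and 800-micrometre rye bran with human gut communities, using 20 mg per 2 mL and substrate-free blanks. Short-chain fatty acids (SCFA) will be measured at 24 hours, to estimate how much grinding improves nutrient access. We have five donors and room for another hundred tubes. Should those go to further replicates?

Match the parts first.

- The cargo is the bran's fermentable material.
- The disk is the solid particle.
- Buffer is the substrate-free blank.
- Empty disks have no counterpart yet.

More replicates would only sharpen an estimate that may exaggerate access. Inedible particles can raise SCFA modestly, and finer ones more, even after 24 hours with 5% glucose. Not every laboratory sees this, so use the space to find out.

Run washed beads of both diameters at 50, 200 and 500 mg, plus particle-free tubes, for all five donors. Unlike an empty disk, a bead is a different material from the real carrier, so any correction will be rough. Supply equal glucose throughout this series, once at 5% and once at a level giving bran-like yields. Fit bead size and mass with donor as a random effect, and compare with bran at similar surface area.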